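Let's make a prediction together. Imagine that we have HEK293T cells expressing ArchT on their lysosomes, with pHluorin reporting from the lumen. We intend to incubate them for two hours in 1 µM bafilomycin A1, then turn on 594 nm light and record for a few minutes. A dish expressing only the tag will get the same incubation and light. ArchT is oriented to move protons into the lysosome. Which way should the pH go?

It should go down, just as the transport direction suggests.

You may remember a case where that style of reasoning fails. ChR2 is a proton-conducting channel, so you would expect it to let acid out, yet in HEK293T cells it acidifies lysosomes. That surprise occurs with ChR2 and depends on an active V-ATPase.

Now look at our dish. We have a pump that uses light to drive protons inward, and two hours of bafilomycin will have blocked V-ATPase and let the lumen lose acidity. Under exactly these conditions, ArchT lowers lysosomal pH within about a minute. We have no reason to reverse our prediction or change the construct.

What will you see on the screen? pHluorin loses fluorescence as its surroundings become more acidic, so the ArchT lysosomes should dim. The drug-treated, tag-only dish accounts for bleaching and for whatever the inhibitor is still doing.

So we take a baseline, switch on the 594 nm light, image at 488 nm and read the extra dimming in the ArchT cells as reacidification.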